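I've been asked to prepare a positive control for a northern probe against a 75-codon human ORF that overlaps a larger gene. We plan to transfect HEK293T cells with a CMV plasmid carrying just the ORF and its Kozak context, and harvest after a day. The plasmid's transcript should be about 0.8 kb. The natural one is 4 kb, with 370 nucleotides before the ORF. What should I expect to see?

The usual objection is that the probe will also recognise the endogenous message, but 4 kb and 0.8 kb will separate easily.

What catches my eye is the internal ORF stripped of its leader. Ribosomes can overlook a start presented this way, giving no detectable protein where the native upstream sequence, AUGs and all, would have given a band. That might well happen with this plasmid.

For it to mislead me, however, my readout would have to depend on the microprotein being made. The failure is one of translation, with the mRNA still abundant, and my probe hybridises to RNA. It will bind the same sequence whether or not ribosomes used that AUG.

I expect a strong band near 0.8 kb in transfected cells and none at that position in untransfected ones, perhaps with the 4 kb message in both. I'll use the plasmid as designed and run the two RNA samples side by side.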